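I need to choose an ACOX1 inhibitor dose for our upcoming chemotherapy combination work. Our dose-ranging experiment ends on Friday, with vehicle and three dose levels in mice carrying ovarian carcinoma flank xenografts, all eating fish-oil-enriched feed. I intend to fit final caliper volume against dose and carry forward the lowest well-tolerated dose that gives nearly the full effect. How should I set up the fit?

Change the response variable before Friday. On this feed, ACOX1 inhibition can deplete cancer cells without reducing volume, seemingly because fluid, necrosis and maybe stroma fill in. A falsely flat curve could make you overdose or abandon the drug. Specify viable burden as primary, with size and weight as supporting data.

Weigh each tumor, halve it, drain it uniformly and reweigh it. Prepare complete sections at three or more evenly spaced levels, staining for pan-keratin, vimentin and nuclei alongside adjacent H&E. Most importantly, scan every section in full and score only non-necrotic, keratin-positive cells with intact nuclei, blind and at fixed thresholds.

Divide their area by all tissue area, including necrosis and stroma but omitting skin, tears and cavities. Multiply by drained weight, fit log burden against dose with one value per mouse, and choose the lowest tolerated dose near the plateau, if one appears.

This masking is not well quantified, so compare your burden and volume curves. Hand-check scoring at every dose, and retain torn sections, which may represent the strongest responses.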